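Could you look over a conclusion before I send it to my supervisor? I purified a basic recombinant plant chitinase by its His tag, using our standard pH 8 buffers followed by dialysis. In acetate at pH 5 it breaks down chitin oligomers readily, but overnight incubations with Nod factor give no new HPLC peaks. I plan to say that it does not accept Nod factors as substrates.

Hold that conclusion, because this workflow can conceal Nod factor cleavage while sparing oligomer hydrolysis. Make three changes together. First, extract and purify cold at pH 7.5. Second, mix the eluate immediately with an equal volume of glycerol and adjust it to pH 7.0 with 500 mM sodium acetate, pH 4.0. Third, assay it fresh in 25 mM potassium phosphate, pH 7.0, diluting the imidazole strongly instead of dialysing. Include an empty-vector preparation. The approach is demonstrated for just one enzyme, so if nothing appears, compare pH 5, 6 and 7 with fresh protein.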